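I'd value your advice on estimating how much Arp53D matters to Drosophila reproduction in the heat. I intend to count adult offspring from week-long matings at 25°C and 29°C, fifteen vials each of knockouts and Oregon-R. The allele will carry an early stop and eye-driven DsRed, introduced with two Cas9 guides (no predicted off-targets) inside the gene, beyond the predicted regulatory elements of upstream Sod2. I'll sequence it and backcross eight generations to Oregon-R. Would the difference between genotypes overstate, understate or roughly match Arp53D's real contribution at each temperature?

Your knockouts will differ from Oregon-R in a few ways besides losing Arp53D, so I would weigh each against the offspring count. The first is the edit's proximity to Sod2, since weaker mitochondrial antioxidant defence could plausibly reduce reproduction in the heat. However, both cuts lie inside Arp53D, clear of the predicted regulatory elements, and sequencing across the junctions and flanks should reveal collateral damage. The insert would have to suppress Sod2 substantially from a distance, which is unlikely.

The second is DsRed, which only the knockouts carry. Eye promoters can also drive expression in parts of the nervous system and gut, and a foreign protein might cost more at 29°C. To distort your answer, it would have to appreciably reduce mating, egg laying or survival. Its restricted expression makes a large cost unlikely, and a week together allows ample time to make up for slightly slower courtship.

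The third is what backcrossing leaves behind. Eight generations remove over 99% of the unlinked donor genome, but selecting DsRed retains roughly 10 cM on either side, assuming you pass it through females so that it recombines. That segment becomes homozygous with the knockout. It would need to carry a sizeable recessive fertility or viability defect, which is possible but not the expectation from a healthy donor stock.

I would expect the difference to roughly match Arp53D's real contribution at both 25°C and 29°C. Express it as a proportion of the Oregon-R yield at each temperature, because heat affects wild-type output too. It will measure the net effect on adult offspring, combining paternal fertility, maternal effects and offspring survival, which need not all move in the same direction. If the gap is only a few percent, rescue in the DsRed-marked line would be needed before assigning it to Arp53D.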